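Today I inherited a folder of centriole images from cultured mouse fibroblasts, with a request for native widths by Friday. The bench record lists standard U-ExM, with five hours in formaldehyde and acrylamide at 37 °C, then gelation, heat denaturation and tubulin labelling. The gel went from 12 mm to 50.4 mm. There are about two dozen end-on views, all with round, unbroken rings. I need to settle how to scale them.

Do those five hours matter? They would if the anchor were methacrolein. Used as a separate step on cultured cells at 0.1% and 37 °C, that reagent needs only 7–10 minutes, and hours of it leave centrioles much less expanded than the gel. Scaling by the gel would then make them look too small.

The record, however, says formaldehyde and acrylamide. Several hours is the normal incubation for that mixture, and U-ExM was developed with centriole preservation in mind. The methacrolein time limit does not transfer to it, so I have no grounds for applying a correction or asking for new samples.

I will therefore scale in the usual way. The gel factor is 50.4 divided by 12, which is 4.2. I will measure each ring at a consistent position along the centriole, divide by 4.2, and give the mean and standard deviation. As with any expansion dataset, I will compare the answer with an independent value for the same marker, then send the widths with the preparation details.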